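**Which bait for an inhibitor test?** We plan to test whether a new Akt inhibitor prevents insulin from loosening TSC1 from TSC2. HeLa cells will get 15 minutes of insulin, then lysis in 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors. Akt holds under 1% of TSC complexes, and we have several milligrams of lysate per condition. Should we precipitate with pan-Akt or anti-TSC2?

**Best answer:** Most people would worry about the deoxycholate, but Akt complexes can be recovered in exactly that buffer.

Look instead at how little of the material is in a position to respond. When a total includes a large, steady background, even a dramatic change barely moves it. Biofilm assays suffer from this: dissolve all the stain in a well, and a heavy bacterial ring at the surface can conceal increased growth on the bottom.

Your ring is the TSC that Akt isn't holding. Insulin roughly halves TSC1 in the Akt-bound pool, which amounts to 0.5% or less overall. A TSC2 pulldown would look the same whether your compound worked perfectly or did nothing.

So use pan-Akt, and measure the ratio of the subunits that come with it. Run vehicle and inhibitor, each with and without insulin, plus an IgG control. Blot for Akt, TSC2 and TSC1. With vehicle, insulin should lower TSC1/TSC2 while TSC2/Akt holds. If the compound blocks remodelling, both ratios should stay near their unstimulated values.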